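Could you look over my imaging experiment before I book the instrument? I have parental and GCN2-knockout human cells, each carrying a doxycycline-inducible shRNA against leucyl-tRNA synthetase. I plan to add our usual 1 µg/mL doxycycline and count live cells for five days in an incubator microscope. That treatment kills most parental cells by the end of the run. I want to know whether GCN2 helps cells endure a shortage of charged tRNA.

A quick run could wrongly declare GCN2 irrelevant. Your treatment already kills most cells that have it, so the knockout has little room to fare worse. A pathway that compensates for a partial synthetase shortage may be powerless once the enzyme is nearly gone.

Spend the first plate on finding a milder knockdown. Expose parental cells to threefold doxycycline dilutions from 1 µg/mL down to about 1 ng/mL, keeping seeding density and timing fixed. Select two concentrations that reproducibly reduce live counts while leaving most cells growing. The support for this approach comes from limited worm work, so let your own dose curve set the values.

Next, image both lines at those concentrations, each beside a nontargeting shRNA control given the same doxycycline. At a time chosen in advance, calculate 1 − (live count with synthetase shRNA / live count with control shRNA), and compare lines across independent runs. Measure the transcript too, because separately transduced lines can induce unequally.

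If both lines still collapse, go lower. If both are unaffected, go higher.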